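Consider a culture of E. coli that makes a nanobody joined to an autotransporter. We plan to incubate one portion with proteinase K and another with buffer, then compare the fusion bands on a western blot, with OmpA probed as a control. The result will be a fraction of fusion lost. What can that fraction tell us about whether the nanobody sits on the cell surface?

Start with the measured loss, L = 1 − digested/mock. In a simple model, a fraction e of the fusion is exposed and completely digested, while a fraction b of the remainder is lost anyway. Then

L = e + (1 − e)b.

Setting e = 0 gives L = b, so a weaker band need not imply any exposure. Evidence for display requires L to be clearly greater than b.

Taking b from OmpA can make it far too small. In MC1061 carrying nanobody fusions to Hbp or IgA protease β-domains, digestion can leave OmpA nearly whole while soluble periplasmic SurA falls by almost half. With b near 0.5, L = 0.5 is compatible with e = 0, whereas L = 0.95 suggests substantial exposure.

The background varies with cargo, so estimate it afresh. Stop paired mock and digested portions with PMSF, and measure fusion, OmpA and SurA in the same samples. SurA only approximates b, so use it as a benchmark without claiming an exact e.

Accept display when L clearly exceeds SurA loss and immunofluorescence on unpermeabilized cells agrees.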